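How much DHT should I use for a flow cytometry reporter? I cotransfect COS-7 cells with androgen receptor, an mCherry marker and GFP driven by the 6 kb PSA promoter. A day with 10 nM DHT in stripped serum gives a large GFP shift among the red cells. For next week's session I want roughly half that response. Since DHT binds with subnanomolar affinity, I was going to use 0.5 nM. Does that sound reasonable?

The promoter has a large say in how much androgen a reporter needs, whether you read it by cytometer or luminometer. In COS-7, PSA can respond strongly to 10 nM DHT while barely moving at 1 nM. Your 0.5 nM sample could therefore look just like vehicle, despite tight receptor binding.

Before the session, try vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM. The doses between 1 and 10 matter most, because your half response probably lies there. Run a GFP reporter with two hormone response elements and a TATA box alongside. If that responds at 1 nM and PSA responds at 10 nM, flat low-dose PSA samples probably reflect the promoter.

Keep the mCherry gate fixed, subtract autofluorescence and divide GFP by its vehicle value. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is the dose and the slope n is free. Choose the dose giving half your 10 nM increase over vehicle.

Not every lab sees such a sharp rise, so let your own titration decide.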